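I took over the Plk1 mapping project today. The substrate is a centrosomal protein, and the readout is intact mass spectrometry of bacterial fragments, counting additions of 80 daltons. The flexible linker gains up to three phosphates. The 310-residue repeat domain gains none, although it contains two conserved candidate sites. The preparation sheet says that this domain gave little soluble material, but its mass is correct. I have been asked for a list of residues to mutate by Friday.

I could just list the linker sites, but what does the unshifted peak establish? The correct mass tells me that the chain is intact and says nothing about its fold. If misfolding keeps the kinase away, a spectrometer will miss the site just as film would. A shorter piece of that same domain might be an excellent substrate.

I will mark both candidates on a structural model and order nested pieces of about 120 residues around them, cutting in loops and leaving flanking residues. I will record solubility and run them beside the long fragment with active Plk1, including kinase-dead and tag-only reactions. Any reproducible, kinase-dependent shift advances the region, and its conserved sites join the list however much better the linker reacts. If the pieces are insoluble, I will move the boundaries. Only short, soluble negatives justify shelving the domain, and then provisionally, since Plk1 may need a distant docking site.

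I don't know how often long fragments hide sites, so Friday's list will say "unresolved." Any new positive needs residue assignment and evidence from native protein, because trimming can uncover buried residues.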